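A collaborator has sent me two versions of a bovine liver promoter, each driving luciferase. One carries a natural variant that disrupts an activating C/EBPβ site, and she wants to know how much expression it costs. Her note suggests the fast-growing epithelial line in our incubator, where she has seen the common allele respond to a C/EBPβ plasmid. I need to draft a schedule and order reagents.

What would make these alleles differ in a dish? The cells must be using the intact site, which takes the right isoform and its coactivators. Her result shows only that surplus factor can stimulate the promoter somehow. C33A cells pass that test with HPV reporters, yet barely register site mutations worth up to fourfold in keratinocytes, perhaps because BRM and BRG1 are scarce. That finding is not consistent across labs and cannot give me a number for cattle, so I must check our cells myself.

The first weeks therefore go to choosing a host. I will look up BRM and BRG1 expression, blot for activating LAP and inhibitory LIP, and compare the alleles in both our line and hepatocytes. A validated activating-site mutant and its wild-type partner will go on every plate. If that pair separates only in hepatocytes, I will work in hepatocytes, since repeats cannot recover absent activation.

The large reagent order can wait until I have an effect and its scatter from cells that use the site.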